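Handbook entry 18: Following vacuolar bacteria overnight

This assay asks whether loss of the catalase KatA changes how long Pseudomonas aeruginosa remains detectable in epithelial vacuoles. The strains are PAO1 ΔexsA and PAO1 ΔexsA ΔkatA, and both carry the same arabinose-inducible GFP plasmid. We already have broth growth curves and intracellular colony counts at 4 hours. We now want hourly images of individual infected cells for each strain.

Use the inducible label in both strains. Arabinose induction can distort a comparison when a strain has a working type III secretion system, because it can reduce that strain's secretion and cytoplasmic spread. Here both strains lack ExsA, the system's activator, so neither has that activity to lose. A secretion-promoter reporter would stay dark in both.

1. Seed matching wells of epithelial cells for each strain, plus uninfected wells. The uninfected wells show background fluorescence and how well the cells tolerate a night on the microscope.
2. Infect at a multiplicity of 10, using cultures at the same growth stage. Matching the inocula keeps a difference in dose from passing for a difference in persistence.
3. At 3 hours, change to medium containing 200 µg/mL amikacin and propidium iodide. The antibiotic kills extracellular bacteria, while the dye marks host cells whose membranes have failed.
4. At 3.5 to 3.75 hours, add one volume of 10% L-arabinose to nine volumes of medium in every well, giving 1%. Inducing after the antibiotic means that dead bacteria stuck to cell surfaces do not become green.
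5. Image the same fields hourly from 4 to 20 hours with the same settings. Revisiting fields lets you follow each invaded cell, and fixed settings keep the detection threshold constant.
6. Score vacuolar bacteria only in invaded cells that exclude propidium iodide, and record when each cell takes up the dye. A leaky cell admits amikacin and no longer represents an intact intracellular niche.
7. Compare the strains by the fraction of tracked living cells that retain green vacuoles, summarizing each independent infection separately. GFP can outlast bacterial viability, so support any claim about survival with colony counts at matching times.

Heavy GFP expression could burden either strain, so record the induction conditions with the results.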